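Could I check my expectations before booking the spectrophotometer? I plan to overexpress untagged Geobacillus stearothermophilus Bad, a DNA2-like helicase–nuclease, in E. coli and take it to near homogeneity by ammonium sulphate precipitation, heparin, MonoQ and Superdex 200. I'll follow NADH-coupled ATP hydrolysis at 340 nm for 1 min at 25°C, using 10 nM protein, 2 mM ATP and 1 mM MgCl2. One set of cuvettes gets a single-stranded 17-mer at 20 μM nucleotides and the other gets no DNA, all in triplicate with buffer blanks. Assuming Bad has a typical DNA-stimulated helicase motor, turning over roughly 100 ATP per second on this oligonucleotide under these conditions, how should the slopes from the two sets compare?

Consider what Bad goes through on its way to the cuvette. It is salted out, redissolved and passed over three columns, which a thermophile's protein should tolerate well. An E. coli ATPase could travel with it, and a DNA-stimulated one such as Rep or UvrD would escape your no-DNA comparison. But at 2% of a nearly homogeneous preparation, it would need roughly 5,000 turnovers per second to match Bad. At ordinary helicase rates it would add only a few percent, although contaminants could account for much of the tiny rate without DNA.

Once in the cuvette, Bad meets about 1.2 μM oligonucleotide, or 120 molecules per enzyme. Since it is also a nuclease, could it destroy its own activator? It would need to dispose of roughly two oligonucleotides per second to clear them within your minute. However, it is far below its natural temperature, and 2 mM ATP binds most of the 1 mM magnesium, supplying the motor with MgATP while leaving little free metal for the nuclease. Substantial loss is therefore unlikely. Add Bad last, so that it never waits with DNA and magnesium before ATP arrives.

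Over that minute, 10 nM Bad at 100 per second releases 1 μM ADP per second. Its ATP is regenerated, and the 60 μM NADH consumed is well within a usual 200–300 μM supply. With the normal excess of coupling enzymes, you are watching a motor in essentially steady conditions.

Expect a steep, nearly linear fall with DNA, about 0.37 absorbance units per minute in a 1 cm cuvette, and an almost flat trace without it. The basal rate isn't fixed by your assumption, but a rough 1–5 ATP per second would give 0.004–0.02 per minute after blank subtraction, making the DNA slope some twenty to a hundred times steeper. Go ahead and book.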